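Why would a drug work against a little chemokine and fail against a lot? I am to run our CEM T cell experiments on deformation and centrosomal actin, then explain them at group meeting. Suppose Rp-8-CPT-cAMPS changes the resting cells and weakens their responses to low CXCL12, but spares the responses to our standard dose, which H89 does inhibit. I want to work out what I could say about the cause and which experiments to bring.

The pattern itself is real in CEM cells. The antagonist rounds them and raises centrosomal actin at rest, and it partly counters deformation and actin loss only when CXCL12 is reduced.

The cause is less certain. Rp-8-CPT-cAMPS competes with cAMP, and CXCL12 raises cAMP in these cells, at least partly through calcium. A strong stimulus may supply enough to outcompete the drug. Alternatively, the drug may move the baseline so far that only a strong stimulus overcomes it. Neither account is proven, and my procedure is the same under both.

1. I'll hold the antagonist at 200 µM for 30 minutes, with a vehicle partner for every condition.

2. I'll score deformation on VCAM-1 with coated CXCL12 at 0, 0.3 and 1 µg/ml, and centrosomal actin with soluble CXCL12 at 0, 25 and 100 ng/ml, all at five minutes.

3. I'll compare stimulated drug-treated cells with resting drug-treated cells, and do likewise for vehicle. Inhibition requires a smaller change under the drug and a clear response under vehicle. Otherwise I could mistake the resting shift for a blocked response.

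4. I'll test PKA by a route that avoids cAMP competition. One hour with 20 µM Ht31 disrupts its anchoring and prevents deformation at full CXCL12, which the control Ht31-P does not do.

5. I'll record TEpacVV and ExRaiAKAR2 at ten-second intervals. Both cAMP and PKA activity start climbing within roughly half a minute, well ahead of deformation. BAPTA-AM, at 20 µM for 30 minutes, reduces the cAMP rise. Seeing that rise won't by itself show that cAMP displaces the drug.

At the meeting I'll say that PKA contributes to deformation, offer competition as a possible reason for the dose dependence, and recommend the lower CXCL12 doses for our antagonist tests.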